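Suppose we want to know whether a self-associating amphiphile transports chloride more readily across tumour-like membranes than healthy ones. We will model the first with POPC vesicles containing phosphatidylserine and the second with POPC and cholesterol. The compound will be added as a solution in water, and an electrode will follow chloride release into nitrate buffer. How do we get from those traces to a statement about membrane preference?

Start with what the electrode supplies. If C0 is the initial external chloride concentration, Ct its value at a fixed time and Cfinal its value after detergent lysis, fractional efflux is

E = (Ct − C0)/(Cfinal − C0).

This includes background leakage and any release caused by the solvent. For membrane m and stock solvent s, the compound's contribution is therefore estimated by

T(m, s) = E(compound, m, s) − E(solvent alone, m, s).

It is tempting to drop s, since the stock is greatly diluted. Yet in POPC vesicles, leucine and phenylalanine urea-carboxylates give a modest T from DMSO and, reportedly, no significant T from plain water. Subtracting a blank cannot restore transport that never occurred. If our compound behaves similarly, two values near zero would tell us little about its ability to act on either membrane.

It follows that we must hold s fixed and choose it so that activity can show. Begin with a 5 mM DMSO stock at 10 mol%, using equal lipid concentrations for both membranes. The volume required is

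V = (mol%/100) × moles of lipid / stock concentration.

Thus 4 µmol of lipid takes 80 µL. Higher doses take proportionally larger volumes, each with its own blank.

The dependence on s is not consistent between laboratories, and our mixtures are not pure POPC, so we measure it. Prepare 5 mM stocks in DMSO, water and 95:5 water/ethanol, and inspect them for solids. Using one batch of each membrane, determine T in triplicate from all three, at a dose that responds clearly from DMSO. Any aqueous zero needs its DMSO counterpart before it can be read as inactivity.

The preference is then

D(s) = T(tumour-like, s) − T(healthy-like, s),

quoted with the dose, stock solvent and stock concentration. We will calculate D from DMSO unless an aqueous stock gives at least as much transport in both membranes.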